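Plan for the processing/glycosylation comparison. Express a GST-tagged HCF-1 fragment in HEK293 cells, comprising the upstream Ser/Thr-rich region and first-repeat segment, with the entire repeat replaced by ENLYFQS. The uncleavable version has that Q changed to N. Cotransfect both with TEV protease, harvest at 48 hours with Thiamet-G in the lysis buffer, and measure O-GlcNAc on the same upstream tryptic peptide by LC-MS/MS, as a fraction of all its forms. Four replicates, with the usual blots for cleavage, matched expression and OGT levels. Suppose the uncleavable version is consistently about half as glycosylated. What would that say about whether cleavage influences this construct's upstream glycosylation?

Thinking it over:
My two constructs differ by a single methylene group, so I need to ask whether that change could halve glycosylation by any route other than preventing cleavage. With a native HCF-1 repeat, it easily could, because OGT binds the repeat and cuts it in the same active site that transfers sugar. A mutation there might alter enzyme recruitment as well as processing. But I have removed the entire repeat from both versions and handed the cutting to TEV, so that coupling is gone.

Could the new asparagine itself attract a glycan? It would create an N-glycosylation sequon if the residue after the serine were serine or threonine. However, this GST fusion has no signal peptide and should never meet the machinery in the ER lumen. Nor is TEV likely to sit on the uncut site and shield the upstream region, since it binds substrates only modestly and relies on that glutamine for recognition. Its other effects on the cells are shared by both arms.

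The measurement could mislead if cleavage changed the peptide being counted or simply its recovery. I am following the same upstream tryptic peptide as a fraction of all its forms, so overall abundance cancels. Glycosylated and bare forms may ionise differently, which could distort the absolute occupancy and the exact fold change, but would not create a difference between identical samples. Thiamet-G limits sugar removal after lysis, and the blots cover expression and OGT levels.

Cutting might also change the fragment's location, lifetime or accessibility to OGT and OGA. Those would all be consequences of cleavage, though, so they are possible mechanisms for the effect and do not compete with it.

With the blots as expected and a consistent twofold difference across four replicates, I would conclude with good confidence that cleavage increases steady-state O-GlcNAc on this upstream peptide in this construct. That is the question I set out to ask, and the comparison answers it as designed.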